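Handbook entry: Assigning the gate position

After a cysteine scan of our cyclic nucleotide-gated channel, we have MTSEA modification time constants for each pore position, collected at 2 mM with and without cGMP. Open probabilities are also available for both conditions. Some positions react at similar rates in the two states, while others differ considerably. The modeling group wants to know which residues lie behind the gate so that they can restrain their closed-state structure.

The usual approach converts each time constant to k = 1/(τC) and places the gate where open and closed rates diverge, but this assumes that rate follows concentration. Millimolar MTSEA can nearly saturate modification, apparently because a slow rearrangement limits cysteine exposure. The ratio may then reflect protein motions and put the gate in the wrong place.

1. Repeat the decisive positions at 0.1 mM in both states, following inhibition to its plateau. Bimolecular modification will slow twentyfold. Near saturation, even tenfold dilution may only halve the rate.

2. Interleave reagent-free sweeps and measure after washout, so that rundown and reversible block do not count as modification. During external application, use intracellular cysteine to intercept MTSEA that bypasses the gate through the membrane.

3. Fit τ against 1/C for each state with an unconstrained intercept, using τ ≈ τmin × (1 + K/C). The intercept is the limiting time constant. Slope over intercept is K, the concentration giving half the maximal rate, which tells you how far to dilute.

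4. If the assignment assumes entry of charged reagent, repeat both concentrations near pH 9.5. Obtain the charged fraction from the measured pH as 1/(1 + 10^(pH − 8.5)), and plot each form separately. Favor the one giving a common rising line with the correct rank order. Avoid multiplying rates by the thiolate increase, since chemistry may not be limiting. If neither fits, investigate ionization, hydrolysis and pH-sensitive gating.

5. Lower the concentration until both states' rates respond, then confirm that their ratio survives further dilution. A drifting ratio cannot serve as a measure of accessibility.

6. Compare the stable ratio with the change in open probability, because access that requires opening should track it. Send only these checked positions as restraints.

Saturation has little direct documentation and its mechanism remains uncertain, so test each position. Where both intercepts are negligible, the original rate constants stand.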